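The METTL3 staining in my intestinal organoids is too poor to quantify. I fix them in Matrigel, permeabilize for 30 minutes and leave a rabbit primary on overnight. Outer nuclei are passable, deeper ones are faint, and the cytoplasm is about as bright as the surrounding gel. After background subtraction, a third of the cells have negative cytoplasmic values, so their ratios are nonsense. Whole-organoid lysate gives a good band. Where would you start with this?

Start by removing the Matrigel, which probably both impedes antibody penetration and inflates your background. Release organoids in cold Cell Recovery Solution for 30 to 60 minutes, using BSA-coated tips, then fix in 4% formaldehyde for 30 minutes. Permeabilize in 0.5% Triton for two hours, block, and give the primary 48 hours and the secondary overnight at 4°C, with long washes.

Check DAPI in your existing stacks. If it also fades with depth, add fructose-glycerol clearing. Bright gel without primary implicates the secondary or autofluorescence.

METTL3 is often mostly nuclear, so subtracting bright gel easily pushes cytoplasm negative. Take background from cells in IgG-control organoids. If your primary is Abcam ab195352, switch to Proteintech 15073-1-AP, since the Abcam can miss cytoplasmic METTL3 in immunofluorescence. If cytoplasm remains undetectable, report nuclear intensity and check for a cytoplasmic pool by fractionation and western.

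If staining stays weak, try sections with an immunofluorescence-validated antibody, since westerns don't guarantee staining.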